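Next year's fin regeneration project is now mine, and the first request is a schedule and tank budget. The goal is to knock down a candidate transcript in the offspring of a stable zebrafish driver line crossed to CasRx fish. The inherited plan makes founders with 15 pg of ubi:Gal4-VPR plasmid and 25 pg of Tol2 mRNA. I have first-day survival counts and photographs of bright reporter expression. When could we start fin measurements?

Every date depends on getting useful founders, and first-day records cannot promise those. I expect this Gal4-VPR mix to kill nearly everything by day five. Raising rare survivors from bigger batches would probably select for poor expression. Milder KalTA4 is no sure escape, since it keeps the implicated Gal4 DNA-binding domain.

I will budget for rebuilding with QF-VPR and a QUAS CasRx responder. Even that driver can yield scarce, weak lines when ubiquitous, so I will use a heat-shock promoter, starting with one hour at 37°C from day two. Control fish will get identical shocks.

The evidence on doses is narrow, so my first milestone is a local pilot at 1, 3, 7.5 and 15 pg with transposase, scored through day five. Transposase alone and with a frameshifted driver will serve as controls. Dividing the larvae I must raise by the healthy, reporter-positive fraction, with a margin, sets the injections.

I will allow roughly three months per generation and schedule fin measurements only after offspring show both bright induction and reduced target transcript.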